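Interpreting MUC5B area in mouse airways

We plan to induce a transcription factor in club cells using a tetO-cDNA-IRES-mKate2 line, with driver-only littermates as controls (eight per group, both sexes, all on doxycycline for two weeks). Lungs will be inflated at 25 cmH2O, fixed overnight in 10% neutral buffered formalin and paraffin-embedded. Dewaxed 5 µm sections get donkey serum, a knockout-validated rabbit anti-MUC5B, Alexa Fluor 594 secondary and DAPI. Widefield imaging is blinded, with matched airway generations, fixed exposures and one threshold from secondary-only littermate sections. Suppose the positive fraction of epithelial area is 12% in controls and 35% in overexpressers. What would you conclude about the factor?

A rise from 12% to 35% is large, so I'd start with what differs between these lungs after two weeks of induction. Doxycycline and the driver are shared by both groups. Proximal airways normally carry more MUC5B, but you have matched generations and inflation pressure, and blinding takes care of field selection. None of those is a likely explanation.

Next, mucin in the epithelium reflects the balance between production and release. Two weeks of reduced secretion could fill club cells just as increased synthesis could, and more mucin-bearing cells would also raise the area. That limits the eventual claim to greater MUC5B accumulation, but it would still be a real effect of the factor.

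What bothers me is that those cells have also spent two weeks accumulating mKate2. It excites near 588 nm and emits near 633 nm, so an ordinary Alexa Fluor 594 filter set will collect it well. Formalin and paraffin processing often destroy much of a fluorescent protein's signal, but the loss needn't be complete, and you list no heat retrieval that might finish it off. Any surviving fluorescence would fill club cell cytoplasm in the overexpressers alone. Club cells occupy enough of the epithelium that a dim signal just above threshold could supply the entire difference.

Your controls don't clearly exclude this. Knockout validation establishes what the antibody binds, while this signal needs no antibody. Secondary-only sections from driver-only littermates contain no mKate2, so they would give a threshold that ignores it.

I wouldn't yet conclude that the factor increases MUC5B. I'm sure of the spectral overlap, much less sure how much reporter survives your processing, and unwilling to ignore a risk that tracks genotype exactly. Run adjacent sections from the induced overexpressers without primary antibody, using the same exposure and threshold. If they are blank, accept the increase in MUC5B-positive area. If the epithelium lights up, repeat the measurement with an Alexa Fluor 488 secondary.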